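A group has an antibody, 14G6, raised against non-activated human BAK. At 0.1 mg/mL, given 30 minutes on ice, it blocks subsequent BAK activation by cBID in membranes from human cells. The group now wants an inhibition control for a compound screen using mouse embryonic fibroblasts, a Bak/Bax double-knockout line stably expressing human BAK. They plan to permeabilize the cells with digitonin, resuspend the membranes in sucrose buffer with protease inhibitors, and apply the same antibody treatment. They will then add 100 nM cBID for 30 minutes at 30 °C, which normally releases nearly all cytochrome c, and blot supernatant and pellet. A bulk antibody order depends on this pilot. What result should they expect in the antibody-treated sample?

The fibroblasts are murine, but their BAK is human, so the epitope recognized by 14G6 should be present. Mouse BAK and BAX are both absent, leaving cBID no obvious efficient route around the antibody. Digitonin opens the plasma membrane, and BAK faces the cytosol from the mitochondrial surface, so access should resemble that in human membranes.

An IgG at 0.1 mg/mL is roughly 670 nM. At a much lower dose, uncovered BAK could activate and release most of the cytochrome c, whereas a much higher dose would add little once binding was saturated. Stable expression may raise BAK above native levels, but at ordinary membrane densities I would expect tens of nanomolar at most. The antibody should remain in comfortable excess, and thirty minutes on ice has already been sufficient for binding.

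The cBID dose normally gives nearly complete release, so partial inhibition of BAK could be hidden in this readout. Much more cBID or a much longer incubation might capture BAK whenever antibody dissociates. Here, however, the antibody binds first, exceeds the 100 nM cBID severalfold and only has to hold for thirty minutes at 30 °C. Some leakage is plausible, but wholesale escape seems unlikely.

BAK that was already activated would escape recognition, although a healthy stable line should keep most of it inactive. Mouse partners such as VDAC2 might obscure the epitope, but human membranes contain their counterparts and inhibition works there. Nothing in the stated sucrose buffer or protease inhibitors should disable an antibody.

I expect 14G6 to block release, leaving most cytochrome c in the pellet and little in the supernatant, close to the pattern without cBID. I would run the pilot as planned, with an untreated sample to establish background leakage and an isotype antibody plus cBID to show that protection is specific. I am fairly confident of strong inhibition that would justify the order, though less sure that it will be complete.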